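**Centering by ACF can be transient when a nucleosome has only one intact acidic patch**

When the ISWI remodeler ACF is limiting, an end-positioned nucleosome whose only intact acidic patch is on the side with flanking DNA can center early and move on toward an end only overnight or over days. An ordinary native-gel time course then makes an intermediate look like the final product.

The reaction is slow and unfinished. In general, scarce enzyme prolongs intermediates, so an early plateau does not prove an endpoint.

To reveal the second phase, run 100 nM ACF on 40 nM nucleosomes with 2 mM ATP. This shows both phases within an ordinary time course, but uses ten times the enzyme of a limiting, 10 nM reaction. At 10 nM and room temperature, add samples at about 17 and 90 hours. That takes nearly four days and reveals the shift toward an end, though completion shouldn't be assumed.

Keep no-ATP and wild-type controls for the whole incubation, because an aging reaction could also shift bands. If the no-ATP sample drifts, or wild-type nucleosomes lose centering or fall apart, fix reaction stability before interpreting late samples. Gel mobility does not distinguish the two ends; H2B(S53C) cross-linking is a workable way to locate the octamer.

The long delay is known qualitatively for one Drosophila ACF preparation on Widom 601 nucleosomes with 80 bp of flanking DNA on one side and H2A E61A/E64A/D90A/E92A only on the other. Another preparation or enzyme-to-nucleosome ratio might well change the timing. Centering is also transient with excess human SNF2h, which carries the octamer through the center and off the far end in both 601 orientations, but a similar delay at limiting SNF2h isn't established.

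An ordinary time course is appropriate for excess yeast Chd1, which centers these asymmetric nucleosomes, and for excess SNF2h on symmetric ones. Read by cross-link mapping, it also establishes direction when the defective patch is on the side with flanking DNA and excess SNF2h moves the octamer directly off the near end. A short course with limiting enzyme is enough if you only need to detect activity or measure how fast the starting band disappears.

Before naming a final position in a similar system, run one excess-enzyme course and sample your usual reaction overnight. If both stay centered, keep the short assay. If only the asymmetric substrate moves on, and only with ATP, treat centering as an intermediate. Extend to days only if the two disagree, bands keep changing or excess enzyme is unavailable.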